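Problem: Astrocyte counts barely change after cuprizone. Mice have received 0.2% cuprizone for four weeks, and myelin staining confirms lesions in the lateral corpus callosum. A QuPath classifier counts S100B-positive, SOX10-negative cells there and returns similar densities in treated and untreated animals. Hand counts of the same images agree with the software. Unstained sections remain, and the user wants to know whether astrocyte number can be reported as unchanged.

Recount the lateral fields with GFAP included before drawing that conclusion. In this part of the tract, S100B can leave around a third of GFAP-positive cells unlabeled, despite performing well at the midline. A shift toward S100B-negative astrocytes could therefore conceal an increase. Your hand counts cannot reveal this, because they depend on the same stain.

1. Label leftover sections from both groups for GFAP, S100B, SOX10 and DAPI, and image at a fixed distance from the midline.
2. Sort SOX10-negative cells into GFAP only (G), S100B only (S) and both (B).
3. Calculate coverage as (G+B)/(G+S+B) for GFAP and (S+B)/(G+S+B) for S100B. Both are upper limits. Adopt the marker that stays high in both groups.
4. For GFAP, score a shell around each three-dimensionally segmented nucleus, accepting only signal continuous with a soma or emerging processes. Verify this by blinded counting in each group.

Do not multiply the old counts by a correction factor, as the missing share varies. Reactivity also raises GFAP, so confirm any increase with locally validated ALDH1L1 before claiming more astrocytes overall.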